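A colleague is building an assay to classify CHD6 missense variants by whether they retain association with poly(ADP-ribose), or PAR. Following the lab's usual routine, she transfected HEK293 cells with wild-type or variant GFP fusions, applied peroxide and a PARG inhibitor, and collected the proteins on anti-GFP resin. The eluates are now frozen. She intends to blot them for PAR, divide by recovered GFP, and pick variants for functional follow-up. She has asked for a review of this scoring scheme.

The score assumes that every culture contained similar amounts of PAR. Excess CHD6 strongly suppresses PAR production, probably through antioxidant defenses, and a PARG inhibitor only protects polymer that has already formed. Wild type could therefore score near zero, while a variant that has lost its suppressive effect could look like an improved binder. Dividing by GFP corrects neither error.

She should first blot total PAR from cells expressing each fusion or GFP alone, treated for one hour with 5 µM PARG inhibitor, with and without 1 mM peroxide. If induction collapses, as expected for wild type, the whole panel should be tested against a fixed supply of polymer.

1. Express each fusion, GFP alone and the known binder GFP-CHD4 separately, omitting peroxide.
2. Lyse in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT containing protease, PARP and PARG inhibitors. Sonicate briefly and clarify.
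3. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin in PBS for 30 minutes at 4°C. Beads bearing biotinylated H3K9me3 peptide provide a useful positive control for CHD6.
4. Quench for 15 minutes with 80 µM biotin, then wash twice.
5. Rotate 5 µL of packed beads with 2 mg of extract for two hours at 4°C. Wash up to five times in lysis buffer and elute in hot SDS sample buffer.
6. Probe every input and eluate for GFP.

Variants can be compared, relative to their inputs, once wild type shows capture on PAR beads without capture on biotin beads. GFP alone must stay off both, and negatives mean nothing if CHD4 fails too.

Interesting variants should proceed to laser micro-irradiation, where PAR-dependent recruitment is abolished by PARP inhibition and prolonged by PARG inhibition. Any claim about direct binding will need purified protein, because extracts contain possible bridging partners.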